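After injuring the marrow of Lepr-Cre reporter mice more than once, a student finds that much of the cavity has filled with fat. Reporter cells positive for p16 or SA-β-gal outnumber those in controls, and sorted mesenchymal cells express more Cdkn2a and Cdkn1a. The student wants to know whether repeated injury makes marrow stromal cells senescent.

The new fat is the telling detail, because adipocytes descended from Lepr-expressing stroma retain the reporter.

Question 1. Why do the present results leave the matter open?

Answer. The extra positive cells may be mostly adipocytes, whose flat nuclei resemble those of nearby stroma. The transcripts come from a mixed population that loses most adipocytes during preparation, so they cannot identify the cells stained in sections.

Question 2. What should the student measure?

Answer. The student should combine each marker with perilipin and LepR staining and establish nuclear ownership in z-stacks. Reporter cells are then divided into adipocytes, perilipin-negative LepR-positive stroma, and others. Total cells (N) and positives (P), counted per area in each animal, give each type's share of the signal, P/ΣP, and its rate, P/N.

Question 3. Suppose adipocyte numbers rise, but every rate matches same-sex controls. What follows?

Answer. The lineage has changed composition, and increased stromal senescence is unsupported, although a senescent minority remains possible. Evidence on how the signal usually divides is sparse, so each new model needs its own counts.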